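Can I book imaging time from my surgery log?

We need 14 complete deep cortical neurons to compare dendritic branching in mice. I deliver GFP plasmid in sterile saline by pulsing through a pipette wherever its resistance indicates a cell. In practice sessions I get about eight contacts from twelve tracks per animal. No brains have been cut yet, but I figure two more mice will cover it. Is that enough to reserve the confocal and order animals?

Hold the booking, because your eight contacts could easily mean zero green cells. In mouse cortex, saline allows detection but can fail entirely at labelling.

Switch to a potassium-based internal fill first. Combine 125 mM potassium gluconate with 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm), then add dye and 50–300 ng/µl plasmid before filtering. End each approach when resistance gains 8–10%, and electroporate only cells that spike, either spontaneously or after a 2–5 ms test pulse of 10–200 nA.

To size the order, divide the cells required by the product of tracks per mouse, labelled cells per track and the share you can use. Allow roughly one cell per six tracks, and assume that 0.7 are complete and in the right layer. That makes 14 ÷ (12 × 1/6 × 0.7), or ten mice, plus two or three for a pilot.

Both the solution advice and that yield are thinly supported. Cut the pilot brains 4–7 days after surgery, compare the cells with your log, and book using your own rates.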